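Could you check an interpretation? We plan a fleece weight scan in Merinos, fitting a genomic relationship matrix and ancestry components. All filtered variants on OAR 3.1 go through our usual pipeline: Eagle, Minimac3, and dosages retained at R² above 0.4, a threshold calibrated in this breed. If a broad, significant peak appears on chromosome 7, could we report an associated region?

Population structure is the obvious challenge, and your model already allows for it. The peak would also rest on inferred values, which can be locally wrong wherever sparse observations stand in for abundant variation. In sheep, variant-rich stretches with few array markers impute poorly, probably because different haplotypes look alike on the array. They can abort a chromosome in FImpute or pass unnoticed into its output, and chromosome 7 does have a poorly imputed region.

That would mislead you only if the poor genotypes reached the association test. Your pipeline uses Minimac3, which completes sheep autosomes, and a calibrated R² filter, which screens out most of the unreliable variants in such regions. The known exception is on chromosome 21, so it doesn't touch this peak. Report the associated region in the usual way, with no further exclusions.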